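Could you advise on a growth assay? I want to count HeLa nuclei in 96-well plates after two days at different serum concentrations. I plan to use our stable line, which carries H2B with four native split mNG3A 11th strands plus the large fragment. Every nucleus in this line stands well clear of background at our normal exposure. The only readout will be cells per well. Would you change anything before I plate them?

Most people would start with the line they already have, and here that is right. Native mNG3A repeats disappoint when you need more light, because four on H2B in HeLa cells outshine one by only about a third. That is when trimming the strands and screening aspartate-ended variants pays.

All your nuclei are already plainly visible, however, and a brighter nucleus still counts as one. Image each well at your normal settings, segment the nuclei, and compare counts across serum concentrations. Keep your current line and plate the cells.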